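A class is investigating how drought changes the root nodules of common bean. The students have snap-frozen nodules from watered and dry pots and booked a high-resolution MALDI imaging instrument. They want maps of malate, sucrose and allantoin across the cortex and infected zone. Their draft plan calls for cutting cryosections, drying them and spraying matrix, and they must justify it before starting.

**1. When are fresh-frozen plant sections a poor starting point?**

They are risky when N-glycans must be released enzymatically from proteins on the slide. Few or none may be detected, possibly because the proteins wash off or the glycans remain inaccessible. For that purpose, the default is formalin fixation and paraffin embedding, with no water exchange after acidic retrieval so that PNGase H+ has a low pH. The evidence is narrow and experience elsewhere is mixed, so check that advice on your own tissue before relying on it.

**2. Does that concern apply to these bean nodules?**

It does not. Malate, sucrose and allantoin are free small molecules. Their detection requires neither retained glycoproteins nor an enzyme, and the plan contains no washes. Formalin and the subsequent solvent baths would extract or displace the very compounds being mapped. Fresh-frozen sections are the right choice.

**3. How should the class carry out the work?**

They should keep the nodules frozen and attach them to the cryostat holder with a little ice or carboxymethylcellulose, avoiding embedding compounds that add polymer peaks. They then cut sections about 10–20 µm thick at around −20°C and thaw-mount watered and droughted samples side by side on a conductive slide.

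Next they dry the slide promptly under vacuum, leave it unwashed, and photograph it. They apply a matrix suited to small molecules, such as 9-aminoacridine for negative ions, in light passes that avoid soaking the tissue. After calibration, they confirm with standards that each target is detectable and acquire images at about 50 µm per pixel.

On the first section, they should check that signals follow the anatomy, do not spread into cracks, and are absent from a matrix-only area. Finally, they compare matching zones from several plants per treatment, remembering that accurate mass alone cannot distinguish sucrose from its isomers.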